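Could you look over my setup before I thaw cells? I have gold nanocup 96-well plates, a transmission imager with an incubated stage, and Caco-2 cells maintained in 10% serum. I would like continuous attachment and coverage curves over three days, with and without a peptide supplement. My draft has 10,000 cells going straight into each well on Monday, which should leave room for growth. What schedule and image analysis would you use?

Coat the gold with 100 µg/mL polyethyleneimine (PEI) and raise your seeding to 20,000 cells per well. Your readout depends on how much cell material sits right against the sensor. PEI's positive charge promotes attachment and spreading, so expect a stronger Caco-2 signal than with serum on bare gold, poly-L-lysine or collagen IV. Starting with 10,000 cells is likely to give a sparse signal.

On Monday, put 50 µL of the sterile PEI solution into sample and blank wells and leave it for two hours at 37°C. Rinse twice with sterile water to remove unbound polymer, which harms cells. Equilibrate with warm medium, including peptide where appropriate, and only then take the cell-free baseline, because the film and the medium each shift refractive index. Exchange for 100 µL of the same medium carrying your 20,000 cells. Acquire images every 15 minutes until 72 hours.

For analysis, pick whichever colour channel responds most to sucrose standards, trying red first. Subtract the mean cell-free background from each pixel in each frame, and plot covered area and signal amplitude. The curves should level off around Thursday. Verify complete coverage from the images or by crystal violet, and make sure the coated blanks have not drifted. A complete sheet is not evidence of tight junctions.

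Experience elsewhere is mixed, and this recipe rests on one line and one platform, so measure the gain on a pilot plate first. Compare coatings with bare gold, vary PEI from 0 to 1,000 µg/mL, and keep the lowest dose giving a saturated, reproducible signal and healthy cells. Adjust cell number for your well area and try higher densities too.

Finally, run the peptide in a few uncoated or collagen wells. Whether PEI binds charged supplements or hides their effects on attachment is unsettled. If your real interest is adhesion to a particular matrix, coat with that matrix.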